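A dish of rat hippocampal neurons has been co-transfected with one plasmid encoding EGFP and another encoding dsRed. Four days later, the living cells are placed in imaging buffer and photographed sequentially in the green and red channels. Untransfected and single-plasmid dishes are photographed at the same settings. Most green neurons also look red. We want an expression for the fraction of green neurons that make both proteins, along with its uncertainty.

Begin with the ways a green neuron can be scored red. Let p be the fraction that truly expresses dsRed, and let c be the probability that an EGFP-only neuron is called red. If dsRed is always detected, true co-expressers contribute p and the remainder contribute (1 − p)c. The observed fraction is therefore

f = p + (1 − p)c, which rearranges to p = (f − c)/(1 − c).

In immunostained samples, c can approach one because some rabbit anti-RFP antibodies bind EGFP as well. Overlap then looks almost complete whatever p is. These neurons, however, were imaged alive by their own fluorescence. No antibody was present, so that source of false red is absent. With ordinary channel separation, c is approximately zero and p is approximately f. Direct counting is appropriate.

1. Subtract local background from each cell body's mean intensity in both channels.
2. Set the usual thresholds from the untransfected and single-plasmid images already collected, placing them above autofluorescence and any bleed-through.
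3. Select green neurons without viewing the red channel, and call their number N.
4. Count how many of these exceed the red threshold, and call that number D.
5. Estimate p as D/N.
6. Treat each neuron as an independent yes-or-no observation. D then has variance Np(1 − p), and dividing by N² gives the variance of D/N. The standard error is thus √[p(1 − p)/N]. Use a Wilson interval if the estimate is close to one.
7. To generalize beyond this dish, repeat the transfection in independent cultures and report the variation among them.

Very dim dsRed cells may fall below threshold, so describe D/N as detectable co-expression at four days. The high overlap can be taken at face value, with no antibody control or correction.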